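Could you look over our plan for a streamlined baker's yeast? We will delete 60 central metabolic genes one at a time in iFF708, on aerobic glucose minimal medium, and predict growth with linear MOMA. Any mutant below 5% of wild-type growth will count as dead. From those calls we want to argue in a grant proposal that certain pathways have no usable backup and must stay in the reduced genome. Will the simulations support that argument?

Each of those growth values comes from a solver finding the mutant flux distribution with the smallest summed absolute change from wild type. That sum depends on how the reactions are written. Multiplying a reaction's coefficients by θ preserves its chemistry but divides its flux by θ, which changes its weight and can make a different bypass cheapest. In iFF708, this can switch a call between lethal and viable. One run therefore cannot establish that a pathway lacks a backup.

Start by finding out which calls are affected.

1. Copy the model and choose a few reactions on competing routes around your deletions. Multiply each one's coefficients by a different factor, such as 0.01, 0.1, 10 and 100.
2. Divide their bounds and wild-type reference fluxes by the matching factors, so that both copies describe the same cell.
3. Set up a second objective based on metabolite turnover, in which θ cancels. Split reversible reactions into nonnegative forward and backward fluxes. With stoichiometric matrix S, define tₘ(v) = Σᵢ max(Sₘᵢ, 0)vᵢ for each intracellular metabolite. Minimize Σₘ|tₘ(v) − tₘ(w)| between mutant v and reference w, subject to steady state, bounds and the deletion.
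4. Run both objectives on both copies. Compare growth and flux ranges at the optimum in the original units, since tied solutions can look like disagreements.
5. If only MOMA shifts, those calls depend on notation. If neither shifts, they withstand these rescalings. If the optimal turnover distance moves, look for a coding or numerical error.
6. Inspect for simultaneous forward and backward flux, which can fake turnover, and repeat with equally plausible references.

Scale independence does not establish biological accuracy, so present the results as predictions. Build the proposal around deletions that stay lethal under turnover across references, and budget for testing those strains.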